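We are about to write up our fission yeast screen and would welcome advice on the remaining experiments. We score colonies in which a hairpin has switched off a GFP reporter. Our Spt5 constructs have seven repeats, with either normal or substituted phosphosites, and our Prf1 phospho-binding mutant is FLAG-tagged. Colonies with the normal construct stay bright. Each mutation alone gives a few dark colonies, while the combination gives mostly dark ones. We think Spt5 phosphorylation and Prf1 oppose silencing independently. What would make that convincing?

The experiment that matters most is the double mutant with the native eighteen repeats. Your present strain also carries a truncation, which can turn epistasis into strong synergy. That can happen even when the short control looks normal and the phosphosite mutant alone behaves alike at both lengths.

1. Have an eighteen-repeat array synthesized with every site substituted, and install it at the endogenous locus. Hold the pathway claim until you have tested it.

2. Score all eight combinations of length, sites and Prf1 genotype side by side. The short, unsubstituted array with mutant Prf1 tells you whether truncation alone drives the interaction.

3. Analyze each length separately. With negligible background and single-mutant dark fractions a and b, expect a + b − ab under independence and about max(a, b) under epistasis. Your singles are weak, so these predictions will be close. Report uncertainty across biological replicates.

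4. Draw your conclusion from eighteen repeats. Epistasis there supports a shared pathway, particularly with binding evidence. Synergy only at seven means that length buffers the combined defect. Synergy at both makes your model more plausible, although partial-function alleles in one pathway can also synergize.

5. Look for hidden effects of shortening in a sensitized background. For example, ask whether it restores pericentric heterochromatin in cells lacking RNA interference. Use the seven-repeat allele itself, because deleting the whole array need not have the same effect.

6. Check a second phenotype, such as cell separation. Include FLAG-tagged wild-type Prf1 with every array allele, since a tag can produce a defect that you would otherwise credit to the binding mutation.

The evidence for this reversal rests on one protein pair and limited replication, so rely on your own full-length strains. The mechanism is also unresolved. Length might affect Prf1 independently of phospho-binding, or act through another factor.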